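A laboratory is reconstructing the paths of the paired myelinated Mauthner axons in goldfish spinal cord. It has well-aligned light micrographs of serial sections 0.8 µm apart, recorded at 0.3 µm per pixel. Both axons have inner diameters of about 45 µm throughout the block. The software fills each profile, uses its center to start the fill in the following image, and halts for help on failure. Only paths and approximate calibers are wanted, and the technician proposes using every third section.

Use every third section as proposed. Each transfer of the starting point is a chance to fail, so total corrections equal axons × images × failure rate. Tripling the spacing therefore saves corrections unless that rate at least triples. It can do so in axons under about 4 µm, where a few pixels of wandering, shape change or misalignment push the point outside. These interiors span 45/0.3 = 150 pixels, so such disturbances leave it well inside. Failures should stay rare while the image count falls by two thirds.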